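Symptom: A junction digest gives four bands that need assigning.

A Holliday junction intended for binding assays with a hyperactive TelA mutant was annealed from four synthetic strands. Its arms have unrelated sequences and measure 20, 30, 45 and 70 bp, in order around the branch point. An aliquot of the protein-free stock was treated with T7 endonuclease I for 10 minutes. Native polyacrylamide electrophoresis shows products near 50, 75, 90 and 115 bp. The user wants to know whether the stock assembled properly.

Assign the bands with the standard model, in which the nuclease cuts two opposing strands and each product retains two neighbouring arms. Cleavage across one axis gives 20 + 30 = 50 bp and 45 + 70 = 115 bp. Cleavage across the other gives 30 + 45 = 75 bp and 70 + 20 = 90 bp. Each pair totals 165 bp, which accounts for the whole junction. The pairs need not be equally abundant, because the enzyme may favour one axis.

A different prediction is needed when a hyperactive TelA mutant has itself generated the junction at an inverted repeat. Such material can yield mostly single arms after a mild digest, even if the repeat has an asymmetric centre. This stock, however, was annealed with four unrelated arms, and TelA is only its intended binding partner. It is an ordinary asymmetric junction, so the two-strand model applies.

The observed sizes support correct assembly. Confirm as usual that undigested stock runs as one slow band, and proceed to the binding assays.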